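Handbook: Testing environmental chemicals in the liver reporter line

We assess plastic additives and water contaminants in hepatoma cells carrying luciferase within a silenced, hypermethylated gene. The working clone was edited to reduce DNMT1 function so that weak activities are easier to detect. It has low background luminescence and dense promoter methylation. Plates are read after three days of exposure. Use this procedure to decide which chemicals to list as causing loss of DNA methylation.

Never list a chemical on luminescence alone. In cells with scarce, truncated DNMT1, inhibitors of EZH2, EED or class I HDACs can raise a reporter roughly tenfold or more without removing methylation.

1. Find out whether the edit lowers DNMT1 abundance, removes interaction regions, or both. DNMT1 helps recruit histone-modifying repressors, and a damaged version may fail at this while still maintaining methylation. A quiet, methylated promoter therefore does not prove that repression is intact.

2. Calibrate the clone beside its parent with separate 72-hour dose series of decitabine, tazemetostat and mocetinostat. Centre the latter two on 1 µM and 300 nM, respectively. This reveals how much light histone-directed activity can produce.

3. Divide treated signal by vehicle signal within each line, because baselines can differ. Expect tazemetostat to induce clearly in the clone, though less than decitabine, and to do much less in the parent.

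4. Bisulfite-sequence the promoter for every hit, with vehicle and decitabine controls. This is the deciding step. List a chemical as hypomethylating only if methylation falls, since a brightness cutoff can admit both kinds of activity.

5. Where methylation is unchanged, record probable chromatin-mediated derepression. Check several other methylated genes by qPCR to exclude an effect confined to the reporter.

6. Run promoter ChIP on those hits. Loss of H3K27me3 fits EZH2 inhibition, and gain of H3K27ac fits HDAC inhibition. Either change should be larger in the clone than in the parent.

7. If such hits crowd the results, consider counterscreening in a UHRF1-hypomorphic reporter line, which tends to respond much less to histone-directed compounds.

The basis for these expectations is one truncated allele in a colorectal background, so rely on your own calibration for effect sizes. The recruitment explanation is a hypothesis, which you can probe by restoring full-length DNMT1.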